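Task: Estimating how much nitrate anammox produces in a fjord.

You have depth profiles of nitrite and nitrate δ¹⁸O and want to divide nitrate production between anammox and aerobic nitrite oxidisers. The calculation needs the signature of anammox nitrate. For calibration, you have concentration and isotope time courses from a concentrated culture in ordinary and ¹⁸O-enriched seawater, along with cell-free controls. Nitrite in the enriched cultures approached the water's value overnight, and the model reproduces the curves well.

A real isotope effect stays the same whatever the δ¹⁸O of the water. A fitted one may not when cells rapidly exchange oxygen between nitrite and water, probably because label magnifies exchange that the model misses. Fitting light and heavy waters jointly hides this and passes the bias into your source fractions. Good curve fits do not exclude it.

1. Extend the calibration to about four waters, such as unlabelled, +25, +55 and +110‰, with three bottles each. Divide every culture batch among the levels.

2. Build isotope mass balances with nitrite exchange at k(δwater + εeq − δnitrite). Set εeq to its abiotic value, about 12‰ at 30°C, adjusted for your temperature. Make k the cell-free rate plus a fitted biological contribution.

3. Describe new nitrate as approximately ⅔δnitrite + ⅓δwater − E. Here E = ⅔εoxidation + ⅓εwater, combining nitrite oxidation and water oxygen incorporation.

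4. Most importantly, fit one bottle at a time and plot each parameter against water δ¹⁸O. Do not exempt E because its interval is narrow. Every per mil of bias in E moves your anammox signature by one per mil. Combine bottles only if nothing trends.

5. If values drift, hold k at a succession of common values and refit. Inspect every effect, because one may flatten while another still slopes. Report what remains as model uncertainty.

6. Allow isotope effects of either sign and compare posteriors with priors. An imposed sign proves nothing, and an unchanged posterior mostly repeats your assumption.

7. Calculate the fjord's source fractions with the near-natural estimates, then repeat across the full range. Use heavily labelled bottles chiefly to constrain exchange, and reassess its rate for the fjord's cell densities.

Evidence for this drift is limited, its cause is unconfirmed, and unlabelled estimates may also be biased. If the dominant source changes across your range, report the split as unresolved.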